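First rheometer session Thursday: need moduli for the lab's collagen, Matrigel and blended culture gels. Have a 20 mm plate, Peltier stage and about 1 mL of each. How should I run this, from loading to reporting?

Gel each sample on the rheometer. A 0.5 mm gap takes about 160 µL, so loading 180 µL allows a practice and three or four replicates. Zero the gap at 37°C, cool to 4°C and neutralise collagen just before loading. Ring the edge with light mineral oil to prevent drying.

Warm to 37°C and record at 1 Hz and 0.5% strain until G′ plateaus, usually 30 to 60 minutes. Sweep frequency from 0.1 to 10 Hz, discarding inertia-dominated points, then finish with a destructive 0.1 to 100% strain sweep to confirm the linear range. If gels slip, use roughened plates.

Report plateau G′ and G″ (mean ± SD) with final concentrations, temperature, geometry, gap, strain and frequency. Expect G′ of roughly ten to a few hundred pascals. Mixing dilutes both networks, so dilute collagen blends containing half or more Matrigel can read below both pure gels without anything being wrong.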